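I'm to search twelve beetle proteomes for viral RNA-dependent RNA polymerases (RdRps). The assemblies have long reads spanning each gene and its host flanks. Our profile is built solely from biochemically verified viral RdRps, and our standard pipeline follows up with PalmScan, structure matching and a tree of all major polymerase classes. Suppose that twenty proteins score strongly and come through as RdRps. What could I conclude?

Stray viral sequence in the assembly is the obvious worry, but reads joining each gene to beetle DNA answer that.

I'd be naming proteins after the model that finds them, though. A model recognises whatever it was trained on, so if a second family got into its alignment, members of that family can score highly under the wrong name. That is the trouble with Pfam's PF05919 and PF00680, whose alignments have included reverse transcriptase relatives. A mixed alignment has to be split by phylogeny into two profiles, and only hits favouring the RdRp half kept.

Does ours have a second half? Every member has demonstrated RdRp activity, so there is no mislabelled group to separate, and the pipeline already compares candidates with other polymerases. I'll run it unchanged, and would report the twenty as well-supported endogenous viral RdRp sequences.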